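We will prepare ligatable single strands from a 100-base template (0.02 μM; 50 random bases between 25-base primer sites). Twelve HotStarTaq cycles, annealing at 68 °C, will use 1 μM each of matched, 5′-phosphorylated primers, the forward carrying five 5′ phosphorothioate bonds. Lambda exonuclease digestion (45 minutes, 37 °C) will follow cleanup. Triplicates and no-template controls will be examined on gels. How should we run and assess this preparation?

The primer modifications should not compromise amplification. A 5′ phosphate has negligible effect on pairing, and five phosphorothioate bonds lower the melting temperature only slightly. Both sit far from the 3′ end that the polymerase extends. Their effect comes during digestion, when lambda exonuclease removes the phosphorylated reverse strand while the phosphorothioates protect the forward strand.

Include the 15-minute activation at 95 °C that HotStarTaq requires. The primers allow at most about fiftyfold amplification, so twelve cycles are ample. The ceiling is roughly 1 μM product, or about 3 μg of single strand per 100 μL before purification losses.

Keep an aliquot of each replicate before digestion. On a denaturing gel, it should give one band near 100 bases, with no corresponding band in the no-template controls. After digestion, that band should remain at the same length with roughly half the material. Also compare the samples on a native gel beside the single-stranded starting template, using a stain such as SYBR Gold. Double-stranded material, including any slower forms with mismatched random centres, should give way to a band running with that marker. Heat-inactivate the exonuclease, purify and quantify.

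Run the preparation as designed, and accept it when all three replicates show full-length single strands with little remaining duplex and clean controls. The expected product is a usable amount of forward strand carrying the 5′ phosphate needed for ligation.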